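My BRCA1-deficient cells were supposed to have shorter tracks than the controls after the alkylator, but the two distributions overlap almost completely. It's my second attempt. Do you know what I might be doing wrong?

Possibly nothing. My best bet is that your labeling scheme measures fork progression, whereas the classic BRCA1 phenotype is degradation of stalled forks. With drug present during the second label, both lines may slow equally, and deficient cells can keep their tracks long by repriming past lesions.

Compare each line with its own untreated sample first. If both shorten, the drug works and the assay design is the likely issue. Label with CldU and then IdU for 30 minutes each, wash, and only then treat for four to five hours. Run 4 mM hydroxyurea alongside, with and without 50 µM mirin. Deficient cells should drop from an IdU/CldU ratio near 1 to roughly 0.5 to 0.7, with mirin rescuing it.

If neither line shortens, suspect the exposure. Make the drug fresh and try a threefold dose series. Temozolomide and MNU decay quickly in medium, while cyclophosphamide needs metabolic activation. If yours is activated inside the cell, like illudin S, you may be labeling before enough lesions form. Try CldU, an hour of drug, then zero, one or three drug-free hours before IdU. Compare median lengths against matched vehicle, without requiring the colors to touch.

If even hydroxyurea fails to separate the lines, check BRCA1 status and olaparib sensitivity, and thaw an early vial, because knockdowns fade and mutants revert or adapt.

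Should hydroxyurea work while the alkylator still shows nothing, add S1 nuclease after labeling in the drug. It reveals gaps that ordinary track lengths miss.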